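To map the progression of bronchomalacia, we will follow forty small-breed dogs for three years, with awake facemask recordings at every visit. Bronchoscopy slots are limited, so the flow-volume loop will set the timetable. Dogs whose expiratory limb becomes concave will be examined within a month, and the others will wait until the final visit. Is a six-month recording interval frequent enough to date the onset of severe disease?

The interval matters only if the trigger fires. Yours comes from a graph in which distance represents amount transferred. A change that consumes plenty of time while transferring very little barely alters such a graph, however often it is drawn.

A dog could thus become severely affected and keep its convex loop, visit after visit. Its bronchoscopy would be deferred to year three, and you would date onset too late and underestimate the speed of progression.

I would replace the trigger before debating the calendar. Severe collapse in an awake dog can appear as an early rush of air and a lingering tail, which is measured on time plots. At each visit, use five to ten steady breaths to obtain two medians. One is the proportion of expiration remaining once flow has dropped under 25% of peak. The other is the area under remaining volume against time, as a percentage of tidal volume times expiratory time. Book bronchoscopy when the first repeatably exceeds 0.14 or the second is 31% or less. These thresholds are provisional and untested in milder disease, so examine some unflagged dogs too, and let the first year's trajectories guide the interval.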